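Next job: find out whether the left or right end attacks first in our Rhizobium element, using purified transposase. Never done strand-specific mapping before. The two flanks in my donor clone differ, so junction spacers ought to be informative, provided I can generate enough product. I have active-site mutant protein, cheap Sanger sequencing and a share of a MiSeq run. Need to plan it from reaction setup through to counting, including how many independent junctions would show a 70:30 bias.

I'd sequence junction spacers on the MiSeq with unique molecular identifiers (UMIs). In copy-out transposition the spacer comes from beside the attacked end, so left-flank sequence means the right end attacked.

1. Cut the donor once in the backbone before adding enzyme, keeping both flanks intact, since supercoiling can suppress end joining. Your enzyme may differ, so run supercoiled and nicked donor alongside. Start with 10 nM donor and 50 to 500 nM transposase in 20 µl of your activity buffer with 5 to 10 mM Mg, at 30°C for 1 to 4 hours.
2. Run three independent reactions at the best condition, with mutant and no-protein controls to reveal pre-existing junctions and PCR artefacts.
3. Treat with proteinase K and column-purify, then check by outward-facing PCR and Sanger sequencing.
4. Split each sample and extend once with a UMI-tagged outward primer for either end. Only one strand is joined, so each primer reports one direction. Remove the primers, then amplify.
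5. Collapse reads by UMI and count spacers, excluding ambiguous ones. Calibrate with a 1:1 mix of both synthetic junctions.

About 50 independent junctions give 80% power to distinguish 70:30 from 50:50 (two-sided, 5% level), and 65 give about 90%. Aim for several hundred per reaction.

If yield is poor, Sanger sequence limiting-dilution PCRs with under 20% of wells positive, so most represent single molecules. Confirm any bias with the flanks swapped, since they can influence end choice.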